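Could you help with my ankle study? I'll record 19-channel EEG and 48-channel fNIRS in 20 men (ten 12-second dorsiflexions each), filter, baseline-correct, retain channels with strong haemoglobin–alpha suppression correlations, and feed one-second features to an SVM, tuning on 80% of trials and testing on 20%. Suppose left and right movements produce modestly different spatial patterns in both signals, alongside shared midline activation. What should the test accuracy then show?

Both ankles are represented near the midline, on the facing walls of the hemispheres, so their scalp signals overlap heavily. The supposed modest spatial differences nevertheless give an SVM something to learn, while shared activation contributes little to the decision.

One concern is that selecting strongly correlated channels could keep the shared midline response and discard the lateral information. To erase discrimination, the side-specific signal would have to lie almost entirely in weakly coupled channels. Here it occurs in both modalities, and active motor cortex generally shows both alpha suppression and a haemoglobin response. Selection should therefore retain much of it, even if a few useful channels are lost.

Leakage could push accuracy the other way, since neighbouring one-second windows are very similar, especially in slow fNIRS signals. Splitting by trial, as planned, keeps each movement's windows together and removes the main route. Channel selection and scaling should also use only training trials, although selection that ignores the left and right labels is unlikely to add much optimism.

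Test accuracy should thus be above the 50% chance level for balanced classes, but short of perfect, reflecting real discrimination of left from right. Its exact value depends on the size of the differences relative to noise. With 200 movements in total, about 40 are held out, so uncertainty should be judged from those trials and could be roughly 15 percentage points either way for trial-level accuracy. The result will describe performance on new trials from these same men.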